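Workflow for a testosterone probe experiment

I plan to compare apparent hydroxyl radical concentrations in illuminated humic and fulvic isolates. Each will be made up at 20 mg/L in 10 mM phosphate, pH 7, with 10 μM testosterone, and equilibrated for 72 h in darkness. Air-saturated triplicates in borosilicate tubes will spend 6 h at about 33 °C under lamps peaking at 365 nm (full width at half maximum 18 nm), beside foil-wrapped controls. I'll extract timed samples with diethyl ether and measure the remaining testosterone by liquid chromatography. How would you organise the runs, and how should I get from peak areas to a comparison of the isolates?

I'll follow the testosterone from the flask onward. At 10 μM it should stay dissolved, and during the 72 h some will associate with the isolate. That binding is reversible, and ether strongly favours the steroid. A constant recovery cancels against each isolate's own time zero, so only recovery that drifts during the run would distort the slope, which seems unlikely at 20 mg/L.

Under the lamps, could it photolyse directly? Its enone absorbs strongly near 245 nm and has a weak band around 300 nm, but these lamps emit mostly between about 356 and 374 nm, where very little of that tail remains. Direct loss would have to approach the isolate-driven rate to spoil the comparison, and I expect it to be minor. Foil controls cannot measure it, so I'd include illuminated testosterone in buffer as the blank.

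The testosterone could also react with excited organic matter or other radicals, and the chromatogram would count that as the same loss. This share could be appreciable and vary between isolates, which is why I'd keep the word apparent. Assigning all the loss to hydroxyl radicals would take separate evidence.

I'd go ahead, running both isolates, the blank and the foil controls together, rotating positions and sampling at 0, 2, 4 and 6 h. I'd add an internal standard just before extraction, evaporate and reconstitute identically, and fit the natural logarithm of the peak area ratio, relative to time zero, against time. The negative slope is the loss constant. After subtracting any dark and direct loss, I'd convert it to s⁻¹ and divide by the hydroxyl radical rate constant, roughly 5 × 10⁹ M⁻¹ s⁻¹, so that 0.01 h⁻¹ corresponds to about 5.6 × 10⁻¹⁶ M. The ratio of corrected slopes compares the isolates at equal mass, and I'd report absorbance at 365 nm alongside it, since the darker isolate may lead simply by absorbing more light.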